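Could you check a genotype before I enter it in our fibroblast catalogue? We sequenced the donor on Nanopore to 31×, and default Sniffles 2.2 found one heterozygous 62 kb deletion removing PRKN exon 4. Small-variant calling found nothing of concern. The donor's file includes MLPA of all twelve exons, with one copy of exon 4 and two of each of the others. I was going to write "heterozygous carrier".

A hasty carrier label is wrong when Sniffles calls one deletion but drops a larger deletion or gain on the other allele, as its coverage filter can for events over 50 kb. A lone call therefore normally needs a depth check. Your MLPA, however, has already measured dosage independently. A second deletion or gain involving exons would have shifted those counts, and the only change is the one your call explains. With no credible small variant either, go ahead and catalogue the donor as a heterozygous carrier of the exon 4 deletion.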